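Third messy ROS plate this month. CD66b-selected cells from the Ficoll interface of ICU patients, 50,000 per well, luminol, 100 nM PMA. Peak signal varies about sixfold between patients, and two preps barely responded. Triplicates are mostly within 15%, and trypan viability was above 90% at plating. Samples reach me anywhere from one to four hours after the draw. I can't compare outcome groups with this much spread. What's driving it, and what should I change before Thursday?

My best bet is the one to four hour delay, which changes both neutrophil responsiveness and which cells reach the interface. Your triplicates argue against pipetting, but trypan misses exhausted and early apoptotic cells.

1. Check the delay first by plotting peak against time from draw to assay, marking the two failures. For Thursday, fix the Ficoll start time, say two hours after the draw, hold blood at room temperature, and flag later arrivals.

2. Cell composition comes next, since immature neutrophils can burst weakly and their proportion varies widely. In septic patients, the beads can also capture CD66b-low monocytic cells, which generally give less luminol signal. Stain each prep for CD66b, CD14, CD15, CD10, CD16 and annexin V. If signal tracks maturity or the CD66b-low CD14-positive share, adjust for it in the analysis.

3. Plate effects are likely if the weak preps shared a run. Use a fresh PMA aliquot, read immediately at 37°C for 60 minutes, and compare areas under the curve. Include unstimulated wells and healthy donor neutrophils, and look for pink pellets, because haemoglobin interferes.

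If the spread persists, run dihydrorhodamine 123 flow cytometry with CD14, CD10 and CD16 to see whether all cells respond weakly or only a subset fails. Sixfold variation can be real in ICU patients, so analyse log-transformed values with delay as a covariate, and keep the two low responders unless you find a technical fault.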